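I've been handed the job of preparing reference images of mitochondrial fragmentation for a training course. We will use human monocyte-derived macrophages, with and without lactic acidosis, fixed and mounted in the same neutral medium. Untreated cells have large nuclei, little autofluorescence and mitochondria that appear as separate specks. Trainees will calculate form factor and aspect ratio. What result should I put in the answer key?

Anyone would ask whether acidity will dim the fluorophore, but both sets will be imaged in the same neutral mountant. I'm more interested in the fact that both readouts describe only an object's border. Whenever a border is all that gets tested, things of different origin end up under one name. Pollen counters meet this when little stained blobs, probably extruded cytoplasm, are tallied as living grains and push viability up.

What would my software mistake for a long mitochondrion? A speck with a bud would do, as would a dumbbell. I'd instinctively write "both indices fall", but that assumes tubules to break up, and specks are already near the floor of 1. A bud only a quarter of the parent's diameter lifts form factor to about 1.5, and raises aspect ratio too. Trainees would see two indices agreeing and confidently answer "fusion".

So I should be ready for a rise even if the mitochondria fragment. That can happen in these cells under lactic acidosis, probably through budding, although the evidence is too slight to promise it. Before labelling the images, I'll send sister cultures from several donors, fixed on the same day, for electron microscopy, and measure the greatest diameter of 100–150 profiles per condition. If they are smaller, the key will say "consistent with fragmentation". Until then, a higher score earns only "less circular".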